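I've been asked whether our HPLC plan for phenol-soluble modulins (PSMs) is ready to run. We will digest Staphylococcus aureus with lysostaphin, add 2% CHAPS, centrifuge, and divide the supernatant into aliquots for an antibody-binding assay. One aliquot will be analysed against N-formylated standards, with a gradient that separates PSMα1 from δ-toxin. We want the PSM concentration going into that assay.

Overlapping peaks would be most people's first concern, but the gradient deals with that.

What catches my eye is that a pellet gets thrown out before anything is measured. That misleads when some target leaves with it and the remainder is taken to represent the starting material. Mouse brain extracts can even swap rank for amyloid content when spun harder, probably because loose plaque fragments sediment. Likewise, cleared staphylococcal lysates yield less PSM than washes of intact cells, possibly through adsorption to released proteins or lipids. For surface PSM I would keep the cells whole, and I would never call this lysate a cellular total.

But our question concerns the aliquots themselves. Whatever goes down in the spin is missing equally from the tube I analyse and the tubes used in the assay. An intact-cell wash would describe a liquid that nobody is going to use. I'll approve the plan as written and report PSM per millilitre of cleared lysate.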